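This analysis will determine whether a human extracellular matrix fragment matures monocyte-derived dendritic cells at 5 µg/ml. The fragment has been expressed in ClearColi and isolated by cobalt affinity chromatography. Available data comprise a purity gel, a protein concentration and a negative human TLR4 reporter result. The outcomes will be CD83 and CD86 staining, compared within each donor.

**Preparation.** All test material will undergo polymyxin B resin treatment, because TLR4-negative preparations can retain other bacterial stimulants that the resin strongly reduces. Fragment at 1 mg/ml in phosphate-buffered 150 mM NaCl, pH 7.4, will be mixed with twice-washed resin, 200 µl per milligram, for 8 hours at room temperature. It will then be separated, sterile-filtered and requantified. As these conditions are not broadly validated, a pilot will assess stability and recovery.

**Acceptance.** We will use THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. Unsupplemented cells may understate contamination even when their lipopeptide response is strong. Treated and untreated fragment will be titrated at matched concentrations on 50,000 cells in 100 µl, alongside buffer, ultrapure LPS and synthetic lipopeptide. A batch passes if viable-cell fluorescence at 24 hours matches buffer at 5 µg/ml. Failure will prompt fresh resin or mammalian expression.

**Inference.** Since passing does not prove complete removal, the primary contrast will be treated fragment against an identically processed empty-vector preparation.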